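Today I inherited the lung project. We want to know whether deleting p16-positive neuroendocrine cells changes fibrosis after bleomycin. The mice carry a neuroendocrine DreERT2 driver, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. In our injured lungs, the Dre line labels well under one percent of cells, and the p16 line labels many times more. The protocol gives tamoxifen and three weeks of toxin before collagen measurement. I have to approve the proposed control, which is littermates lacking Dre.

I will keep the p16-CreERT2 plus DTR littermates and dose them with the same bleomycin, tamoxifen and toxin as the ablation group.

Leaving out the tissue driver would bother me if it covered an abundant lineage, as an albumin driver does in liver. A huge number of cells would then depend on one remaining stop, and a little read-through during repeated toxin dosing could add scarring that the control never experienced.

Here the tissue driver reaches well under one percent of lung cells, so it creates no such reservoir. The larger population left behind one stop belongs to the p16 driver, and the proposed control already contains it. That control also matches the p16 knock-in and Cre activity, either of which might influence fibrosis. Swapping genotypes would give up those matches for little gain.

I can sign off on the breeding today. We will balance the groups by sex and litter, confirm depletion by staining, and compare lung collagen with the genotypes concealed from whoever does the scoring.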